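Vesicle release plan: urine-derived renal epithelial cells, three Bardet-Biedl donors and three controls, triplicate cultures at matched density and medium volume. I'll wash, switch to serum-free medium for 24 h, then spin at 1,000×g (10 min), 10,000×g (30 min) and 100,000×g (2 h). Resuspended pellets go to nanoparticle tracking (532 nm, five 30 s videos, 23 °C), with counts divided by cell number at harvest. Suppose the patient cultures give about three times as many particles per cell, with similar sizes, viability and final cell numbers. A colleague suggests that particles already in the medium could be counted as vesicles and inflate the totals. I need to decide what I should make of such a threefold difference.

Nanoparticle tracking does count any suitable scatterer, so the medium could contribute to the totals. However, washing and switching to serum-free medium removes the main source, and both groups get the same volume and processing. With similar final cell numbers, any remaining background adds about the same amount per cell to each.

A shared addition pulls a ratio towards one. For illustration, if controls read 100 and patients 300, a background of 20 would make the true values 80 and 280, or 3.5-fold. It cannot supply the extra 200. A processed medium blank would refine the absolute counts, but the direction of the result does not depend on it.

Similar viability argues against extra debris from dying cells, and similar sizes make unequal detection unlikely. I'll average the triplicates and plot each donor, giving n = 3 per group.

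I'll take the difference at face value: these patient cultures release about three times as many vesicle-sized particles per cell, and medium background would, if anything, make that an underestimate.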